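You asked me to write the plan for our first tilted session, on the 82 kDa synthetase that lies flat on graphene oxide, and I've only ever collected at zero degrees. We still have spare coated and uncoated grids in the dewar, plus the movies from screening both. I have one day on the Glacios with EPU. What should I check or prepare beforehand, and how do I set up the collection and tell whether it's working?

I'd plan on 30° with the graphene oxide grids, but first run 2D classification on both sets of screening movies. If the uncoated particles look incomplete, the dominant classes may hide an intact minority. Remove those classes from the full stack, including rejects, and repeat 2D (more reliable here than 3D) with more classes. If complete particles give complementary views, merging untilted data from both may be enough, so spend the day on thin uncoated ice, sizing the collection from your intact yield per movie. Otherwise, use the flat dataset's orientation distribution in cryoEF to check the angle, since tilting thickens the ice path and the support already costs contrast.

- Beforehand, ask the facility to confirm tilted collection in your EPU version, and have live processing ready. Load both grid types, with spares.
- Choose flat, intact squares with thin ice near the grid centre, and set eucentric height carefully on each.
- Collect about 200 untilted movies as a baseline, then tilt and check hole finding and centring.
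- Autofocus at every hole, with the focus area displaced along the tilt axis. Use stage moves unless your image-shift setup corrects defocus for tilt.
- Keep your screening pixel size, with about 50 to 60 electrons per Å², 1 to 2 µm underfocus and 10 to 15 seconds of settling.

After 200 to 300 tilted movies, patch motion correction and patch CTF should show a defocus gradient matching the tilt, with fits around 5 Å or better. Tilting can work at this size, but good fits don't guarantee it, so look for new 2D views with secondary structure and an improved map within a few hours. If the views are sharp but too similar, try 35° before 40°. If they're blurred, find thinner ice or drop to 20°.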